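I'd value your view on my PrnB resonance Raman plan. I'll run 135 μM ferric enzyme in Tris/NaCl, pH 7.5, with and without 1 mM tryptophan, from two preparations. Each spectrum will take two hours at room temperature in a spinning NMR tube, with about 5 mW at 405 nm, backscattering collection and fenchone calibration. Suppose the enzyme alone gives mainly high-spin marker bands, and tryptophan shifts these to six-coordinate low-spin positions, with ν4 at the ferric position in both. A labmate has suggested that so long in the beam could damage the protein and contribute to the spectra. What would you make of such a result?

At 405 nm you are exciting within the Soret band, so the spectrum comes almost entirely from the heme. The ν4 band mainly reports oxidation state, while ν3 and ν2 respond to core size and hence to spin and coordination. Ferric heme sheds absorbed energy as heat within picoseconds, which makes it inefficient at photochemistry. Spinning also keeps moving solution through the focus, so each molecule spends only a tiny part of those two hours in the beam, and 5 mW will barely warm the tube. These are ordinary, fairly gentle conditions for a heme protein.

So what would your labmate's suggestion require? The most likely effect of the beam is photoreduction, and that would move ν4 from roughly 1372 to roughly 1358 cm⁻¹. You have ferric ν4 in both samples. Destruction of the porphyrin would mostly remove signal, since the products lose Soret enhancement. Unfolding can produce low-spin heme, which is closer to what you see, but the enzyme alone gets the same light for the same time and stays mainly high-spin. Damage would have to convert most of the protein, and only when tryptophan is present. Tryptophan doesn't absorb at 405 nm, and ferric heme is a poor photosensitizer, so I see no convincing route to that.

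Binding, on the other hand, explains the change directly. You have about seven tryptophans per heme, and putting a nitrogen donor opposite the proximal histidine is just what would give a six-coordinate low-spin ferric complex.

I would take the result at face value, particularly if both preparations agree. Resting PrnB is mainly high-spin ferric, and tryptophan binding converts it to a six-coordinate low-spin form without reducing the iron. The substrate's amino group is the likely sixth ligand, although the marker bands alone don't identify it. I'd run the experiment as planned.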